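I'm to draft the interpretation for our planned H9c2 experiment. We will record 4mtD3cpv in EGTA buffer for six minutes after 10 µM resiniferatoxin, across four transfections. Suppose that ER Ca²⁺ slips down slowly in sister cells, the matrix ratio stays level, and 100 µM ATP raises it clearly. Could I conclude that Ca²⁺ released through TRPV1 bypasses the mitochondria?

I would be arguing from a null result, with sensitivity demonstrated only for a much larger event. Every measurement has a floor, beneath which "a little" and "none" read alike.

ATP would show that I can see rapid release. A leak working against reuptake probably moves matrix Ca²⁺ too little for this sensor, so "bypasses" could erase a real connection. I could claim only that there was no large rise.

Indeed, in these cells the leak produces an increase that escapes 4mtD3cpv and shows with mito-R-GECO1. I'll ask for that sensor, keeping 10 µM agonist because less may be inadequate. Waiting longer won't help, as matrix Ca²⁺ is depressed at 30 minutes. We should sample the first minutes at 5-second intervals and judge (F − F₀)/F₀ against vehicle, with matrix pH checked alongside.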